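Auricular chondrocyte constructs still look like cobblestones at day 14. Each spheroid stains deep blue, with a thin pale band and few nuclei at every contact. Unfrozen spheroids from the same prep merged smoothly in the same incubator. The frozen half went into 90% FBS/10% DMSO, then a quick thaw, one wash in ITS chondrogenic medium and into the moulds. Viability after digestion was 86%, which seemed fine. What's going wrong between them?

My best bet is that the single wash into serum-free medium is killing each spheroid's outer cells. They stay trapped in matrix at the joints, leaving pale seams that are unlikely to remodel. Your 86% doesn't exclude it, because the outer 10 µm of a 500 µm spheroid holds only about 12% of the cells and digestion loses dead ones.

The likely causes, in order, are:

- Losing DMSO and protein at once. The sudden fall in oncotic pressure (the osmotic pull of proteins) may be to blame, though that's unproven. Thaw another vial and wash each 1 mL in 10 mL of warm, DMSO-free 90% FBS. Give five minutes each in 50% and 10% FBS, then wash into ITS medium.
- Injury during loading or freezing. Add DMSO gradually, equilibrate cold for 15 to 20 minutes and cool at 1°C per minute.
- Moulding before recovery. Rest spheroids separately in non-adherent wells for 24 to 48 hours, then rinse off debris. Much longer lets matrix build up and slows fusion.

To separate these, compare fresh spheroids, DMSO exposure without freezing, and frozen ones given single or stepwise washes. Run confocal live/dead staining on intact spheroids a few hours later, watch pairs for fusion over 48 hours, and check the seams at day 14. A dead rim that stepwise washing prevents implicates the washout. If it persists, try also stepping DMSO through 5% and 2.5% in high serum, and suspect ice injury if only frozen ones are affected.

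If they still won't merge, add fresh chondrocytes between them, or freeze single cells and aggregate after thawing.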